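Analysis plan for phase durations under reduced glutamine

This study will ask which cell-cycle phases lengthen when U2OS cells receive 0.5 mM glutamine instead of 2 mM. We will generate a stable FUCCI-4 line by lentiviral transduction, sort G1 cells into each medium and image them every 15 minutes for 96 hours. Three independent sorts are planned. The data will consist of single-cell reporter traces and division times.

**Reporters.** Phases will be assigned from Cdt1, SLBP and Geminin, which are sufficient to separate G1, S, G2 and M in U2OS. H1-Maroon1 will be deleted before packaging because its stable expression may slow proliferation. Unmodified plasmids would therefore risk shifting the baseline against which glutamine restriction is judged.

**Construction.** The mTurquoise2-SLBP plasmid will be cut with EcoRI, and its backbone will be gel-purified, religated and sequenced at the junction. Each vector will receive an SV40-driven cassette at its MluI site, one for neomycin resistance and one for hygromycin resistance. Transduced cells will undergo four to seven days of selection in 200 µg/mL G418 and 150 µg/mL hygromycin, subject to kill curves.

**Line acceptance.** Reporter and parental cultures will be counted in parallel for three to four days. A lag will prompt a review of viral dose, selection and the retained reporters before imaging begins.

**Starting population.** Sorting will take place at least 48 hours after the last split. Eligible cells will have low Geminin, low Cdt1 and moderate SLBP. Cells brightest for both Cdt1 and SLBP will be excluded. Although they resemble strongly expressing G1 cells, they have the low Ki67 and high p21 associated with quiescence or senescence. They also cycle considerably later, and some remain arrested for days, so including them would add long delays unrelated to glutamine. One gate will supply both media.

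**Tracking.** Nuclei will be segmented on a merge of the three channels. Because this procedure misses nuclei during cytokinesis, all tracks will be inspected across divisions.

**Comparison.** The first G1 will be only partly observed, so full G1 durations will come from cells born during the recording. Phases unfinished at the last frame will be treated as censored. We will estimate median phase durations for each medium and report their differences within each sort.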